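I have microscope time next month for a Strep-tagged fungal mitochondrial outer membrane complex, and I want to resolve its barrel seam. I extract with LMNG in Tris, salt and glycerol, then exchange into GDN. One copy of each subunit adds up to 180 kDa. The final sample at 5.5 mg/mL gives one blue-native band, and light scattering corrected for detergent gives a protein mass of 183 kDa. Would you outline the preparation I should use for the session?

The usual route is mild detergent extraction, affinity capture and size exclusion in ordinary buffers, and its weakness is that some barrels pair artificially once outside the membrane. That shows up as an extra native band or roughly twice the expected protein mass, and it is a reason to try 200 mM arginine from extraction through elution. Your concentrated sample, however, is one species with the mass of one complex. There is no pairing to suppress, so keep your existing buffers and skip additive screening.

1. Thaw the membranes on ice and resuspend them in your Tris, salt and glycerol buffer with protease inhibitors. Match the protein concentration of your last batch so that the ratio of detergent to protein stays the same.
2. Add LMNG at your established concentration and mix in the cold for the usual time. Spin out the insoluble material.
3. Apply the supernatant to Strep-Tactin and wash thoroughly with your GDN buffer to remove contaminants and exchange the detergent.
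4. Release the complex with 2.5 mM desthiobiotin in wash buffer.
5. Perform size exclusion in the same final buffer as before. Check the fractions by SDS-PAGE and pool those at the center of the peak that contain every subunit.
6. Concentrate to 5.5 mg/mL again. Run a blue-native lane as routine confirmation that this batch matches the previous one.
7. Freeze grids promptly, trying a few blotting times. Screen for thin ice, well-separated particles and a good range of views.
8. Collect a short dataset and inspect the class averages before starting the full run.

Spend any spare time on the grids, since ice quality and particle orientation are now more likely to limit your view of the seam than the purification is.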